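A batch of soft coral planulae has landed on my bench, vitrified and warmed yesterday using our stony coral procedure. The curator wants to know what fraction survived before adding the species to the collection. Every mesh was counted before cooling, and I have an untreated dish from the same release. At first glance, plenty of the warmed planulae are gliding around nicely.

I cannot yet call each glider a survivor. Vitrified coral larvae can apparently crack into smaller, convincing swimmers, letting one animal score several times. I do not know whether this species does, so I need sizes.

I will tally only normally shaped, directional swimmers, then measure about 100 at random from each group. Halving length and width gives b and c for V = (4/3)πb²c. If the warmed group's volumes sit well below the untreated group's, I will report swimmers over starting count as an upper limit on survival, alongside the median volume ratio.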